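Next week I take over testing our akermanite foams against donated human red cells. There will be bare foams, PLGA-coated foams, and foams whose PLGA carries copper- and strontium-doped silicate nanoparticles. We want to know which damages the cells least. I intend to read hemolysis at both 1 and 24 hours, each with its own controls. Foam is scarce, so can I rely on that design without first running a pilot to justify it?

Yes, I can. This is the material and cell type in which delayed lysis is known, and the design measures it directly. Foams that all seem harmless at an hour can separate widely by the next day. I'd expect roughly a third of the cells to lyse with bare ceramic, a fifth with PLGA, and a reading near 2% with a heavy nanoparticle load. My loading may shift those figures, but the run itself will tell me by how much.

I'll weigh about 90 mg of foam per tube, making separate triplicates of each type for each time. I'll cover the pieces with red cells in sterile isotonic buffer, hold mass, volume and cell concentration constant, and incubate at 37 °C.

Both sets need an untreated negative control, a water-lysed positive control and cell-free blanks for every foam. Day-old samples must be compared with day-old controls, or I could blame the foam for lysis that would have occurred anyway. Appreciable lysis in the negative means repeating with fresher cells.

At each time I'll pellet the cells, spin the supernatant again to remove particles, and record its pH. A is absorbance at 541 nm minus absorbance at 700 nm, with the matching blank subtracted. Then hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative). The short-test convention calls up to 2% non-hemolytic and above 5% hemolytic.

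Alongside the main run, I'll incubate dilute lysate for 24 hours with and without each foam, since one that adsorbs hemoglobin could seem protective. Matching signals let me accept the reading, while a drop means counting intact cells. If I can't spare foam for this, I'll describe low values as "little free hemoglobin detected".

I'll go straight to the full experiment, tabulate both times and rank the foams on their 24-hour results.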